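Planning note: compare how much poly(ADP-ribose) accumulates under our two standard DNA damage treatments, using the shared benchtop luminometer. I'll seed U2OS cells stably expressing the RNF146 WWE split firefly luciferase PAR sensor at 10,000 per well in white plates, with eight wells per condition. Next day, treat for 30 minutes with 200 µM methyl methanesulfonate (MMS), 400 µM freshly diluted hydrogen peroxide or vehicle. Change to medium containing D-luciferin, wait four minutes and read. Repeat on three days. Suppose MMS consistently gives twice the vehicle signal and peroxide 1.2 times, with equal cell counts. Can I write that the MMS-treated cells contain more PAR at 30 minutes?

To turn light into a PAR ranking, we need each reassembled luciferase to be equally productive under both treatments. Equal cell counts rule out cell loss, a stable line and a thirty-minute exposure make large differences in sensor expression unlikely, and eight wells on three days deal with noise. But firefly luciferase in living cells also runs on the cells' own ATP.

That matters because heavy PAR synthesis consumes NAD+ and can drive ATP down. Peroxide at 400 µM is a strong, fast PARP1 stimulus, and it also inhibits glycolysis by oxidizing GAPDH. ATP can fall substantially within thirty minutes while the cells remain attached and countable. MMS can drain ATP too, but we would expect 200 µM to be much gentler over this interval. If peroxide cut the light per assembled sensor to 40% of normal, for illustration, a threefold rise in assembly would read as 1.2-fold, and our ranking would be reversed. Changing the medium removes residual peroxide, but we cannot assume that four minutes restores metabolism.

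The ranking could still be real, since peroxide-induced PAR often peaks early and declines, whereas MMS lesions keep feeding into repair. However, PAR turns over within minutes, so the washout itself may affect the two treatments differently. All of these explanations would reproduce well across days, and our readings cannot separate them.

We therefore cannot yet write that the MMS-treated cells contain more PAR, because there is a substantial risk that peroxide is dimming the reporter. We should repeat the treatments, lyse at thirty minutes under denaturing conditions that stop both PARP and PARG, and let an anti-PAR blot normalized to total protein decide the ranking.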